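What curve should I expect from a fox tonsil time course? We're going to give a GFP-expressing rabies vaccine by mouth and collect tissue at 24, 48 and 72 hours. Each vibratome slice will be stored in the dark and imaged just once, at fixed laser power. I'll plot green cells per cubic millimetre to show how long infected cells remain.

Most people would warn you about photobleaching, but dark storage and one identical exposure give it little chance to distort the comparison. Think instead about your assumption that a cell stays marked for as long as it stays infected. When a mark wears off, the oldest cases go missing first, and whatever you are timing looks briefer than it is.

Your mark is GFP, which agrees with rabies nucleoprotein staining at 24 hours. At 48 and 72 hours, fox tonsil foci can contain cells full of nucleoprotein with no visible GFP, probably because inclusions outlast the soluble reporter. Expect your later points to be too low, by an unknown amount, perhaps enough to turn a plateau into a decline.

Let nucleoprotein decide which cells are infected. Immunostain it in red or far-red, search for foci in that channel, and count every nucleated cell whose cytoplasmic signal exceeds unvaccinated and secondary-only controls. Note GFP afterward, then plot both densities along with the fraction of nucleoprotein-positive cells lacking GFP at each time.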